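When does a sensible requirement throw away the answer? In maize, demanding that every fertile descendant carry a suspected fertility-restoring mutation can exclude the correct gene, because some plants owe their fertility to fresh mutations elsewhere.

In vaccine research, demanding visible particles from an antigen joined to a clustering peptide can exclude a powerful candidate, one that possibly clusters only weakly, inside the body. Each rule overlooks genuine cases that depart from type.

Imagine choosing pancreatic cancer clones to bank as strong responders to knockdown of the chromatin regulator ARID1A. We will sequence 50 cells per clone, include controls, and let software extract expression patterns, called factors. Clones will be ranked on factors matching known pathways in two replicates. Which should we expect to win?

Only recognizable responses earn points, so unconventional ones will be undercounted. With pathways standing in for particles, and repeat matching for perfect inheritance, orderly clones should win. Those whose cells scatter in different directions could be discarded as unresponsive.

A recurring factor with no pathway and weakly linked genes can measure that scattering, probably because each cell unsilences different genes. Before ranking, shuffle every gene across cells and refit, 30 times. Compared with the shuffled factors, are its highest-scoring cells less alike, and does it better track spread within clones? If so, check sequencing depth and seek matching disorder in chromatin accessibility. When those agree, count it as a variability response, even if its genes change between replicates.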